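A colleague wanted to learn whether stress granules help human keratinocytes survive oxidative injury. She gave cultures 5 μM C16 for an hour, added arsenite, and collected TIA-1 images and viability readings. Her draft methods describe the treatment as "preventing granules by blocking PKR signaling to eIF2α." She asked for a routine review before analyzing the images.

That description assumes a mechanism she has not tested. C16 on this schedule can remove nearly all granules with eIF2α phosphorylation intact, and it does so under arsenite, which mainly uses HRI. Matching inhibitor to pathway cannot predict the outcome. C16 shares another effect with actinomycin D: nuclear HuR and TIA-1 enter the cytoplasm, where they may absorb the mRNA that would otherwise assemble into granules.

Her most important addition is a HuR stain after drug alone and drug plus arsenite. She should divide mean nuclear by mean cytoplasmic intensity cell by cell. Ratios below matched vehicle controls indicate relocation.

Next she should replace TIA-1 scoring, whose background changes, with endogenous YB-1. Overexpressed YB-1 would itself inhibit assembly. The score is total granule area × (mean granule intensity − nearby cytoplasmic intensity).

She should then vary concentration and pretreatment length and plot that score against the HuR ratio. Any claim about PKR needs either conditions that inhibit it without displacing HuR or genetic depletion. Parallel lysates should be probed for phospho-eIF2α, because an undiminished signal without granules puts the block downstream or in a parallel process.

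A second trigger, 2.5 μg/ml puromycin with 10 μM VER-155008, will show whether suppression extends beyond arsenite. She should wash out C16 while keeping that stress on and look for granules and nuclear HuR returning together over roughly an hour.

Finally, she can test the need for a nucleus. This takes 1 μM cytochalasin D for one hour, centrifugation of inverted coverslips at 8,000 × g for 25 minutes at 34°C, a wash and an hour's recovery. After drug and stress, suppression confined to intact neighbors indicates nuclear dependence, which is established only for actinomycin D.

These expectations come from one rat line. HuR remains an indicator, and C16 could also change phosphorylation of RNA-binding proteins.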